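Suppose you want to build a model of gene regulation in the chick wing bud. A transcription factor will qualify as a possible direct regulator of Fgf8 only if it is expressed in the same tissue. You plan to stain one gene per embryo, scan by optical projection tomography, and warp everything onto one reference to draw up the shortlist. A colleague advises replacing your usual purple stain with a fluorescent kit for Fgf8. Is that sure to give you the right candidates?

Will it give you a tighter Fgf8 map? Yes, if the kit uses tyramide. Will it settle your shortlist? No, for that you also need sections.

Think first about what happens with the purple stain. Fgf8 is confined to the apical ectodermal ridge, a narrow strip of epithelium. Develop it darkly with NBT/BCIP, warp a stage 22 bud by landmarks, and the signal lands in the mesenchyme as well. It even overlaps Shh there, although the two occupy different tissues. A purely mesenchymal factor could enter your shortlist in just that way, and your model would have it regulating Fgf8 in cells that never express Fgf8. One possible reason for the spread is that the precipitate blocks the autofluorescence outlining the ridge, and you need that outline to place landmarks.

So here is what you do. First, collect embryos that match your reference in stage, and leave glutaraldehyde out of the fixative to keep background fluorescence low. Second, hybridise with your DIG-labelled Fgf8 probe and apply a peroxidase-linked anti-DIG antibody. Third, develop with an Alexa Fluor 568 tyramide kit, following its instructions but increasing the volumes for whole embryos. Then scan and warp as planned.

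With tyramide, Fgf8 stays closer to the ridge and overlaps its neighbour Tbx3 much less. That is known for stage 24, so age may account for some of the improvement.

Now comes the step on which your model depends. Even these better maps cannot reliably tell apart two layers that touch. They can also miss real sharing: Wnt5a is in the ridge, yet maps can lose part of its expression there. Take every candidate that overlaps or borders Fgf8, and hybridise stage-matched sections. Admit a factor to the model when the sections place it in the part of the ridge that expresses Fgf8.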